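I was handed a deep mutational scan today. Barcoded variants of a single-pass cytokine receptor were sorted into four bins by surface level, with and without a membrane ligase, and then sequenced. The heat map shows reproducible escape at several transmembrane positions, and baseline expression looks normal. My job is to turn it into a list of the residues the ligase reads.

Escape scores arise when a substitution removes something needed, but also when it adds something disruptive to a merely permissive helix. Replication confirms both equally well, even for conservative changes. I therefore need a construct the library lacks, with the whole hydrophobic segment converted to equal-length polyvaline and the anchors, flanks and cytoplasmic lysines intact. If it reaches the surface normally and is still downregulated, the replaced side chains are dispensable. If it resists, a requirement gains support. Meanwhile, I can only list substitutions that are incompatible with downregulation.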